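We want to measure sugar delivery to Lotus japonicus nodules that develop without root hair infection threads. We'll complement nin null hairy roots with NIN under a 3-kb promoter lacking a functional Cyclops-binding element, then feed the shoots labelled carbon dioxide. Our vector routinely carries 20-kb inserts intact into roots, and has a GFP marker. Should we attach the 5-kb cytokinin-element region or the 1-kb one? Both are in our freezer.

The usual concern would be that the bigger insert might transfer poorly, but yours fits comfortably within what your vector routinely delivers.

What matters more is that you need one function to carry on after you disable an input, and one option also strips away surrounding regulatory sequence. Two reductions that are each tolerable can be ruinous together. A compact control region may get by while everything else is present, yet have nothing to fall back on, probably because its flanks held further binding sites or kept the parts favourably spaced.

For you, the disabled input is the Cyclops site and the function that must continue is nodule formation. The 1-kb region supports some rescue with a normal promoter, but combined with your mutation it gives no nodules. You would have no organs in which to measure label, and might abandon the project believing that the site is essential for making them.

Take the 5-kb region. It rescues better, and it keeps nodule formation when the mutation eliminates root hair infection threads. Check that your clone includes the 472-bp core with about 2.4 kb upstream and 2.2 kb downstream, and use the same fragment with an intact promoter as your comparison. Before ordering the isotope, inoculate a pilot batch with red fluorescent rhizobia, count total and infected nodules separately, and section some, so that you know how much uninfected tissue each plant will supply.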